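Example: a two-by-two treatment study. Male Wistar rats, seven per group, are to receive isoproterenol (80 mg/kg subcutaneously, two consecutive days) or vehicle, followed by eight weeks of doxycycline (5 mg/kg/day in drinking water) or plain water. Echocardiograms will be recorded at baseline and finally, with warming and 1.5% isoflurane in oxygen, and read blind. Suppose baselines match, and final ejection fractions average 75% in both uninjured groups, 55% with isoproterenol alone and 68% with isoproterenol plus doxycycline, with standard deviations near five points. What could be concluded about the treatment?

A ventricular myocyte in this study first experiences hours of intense beta-adrenergic drive, with calcium overload and oxygen demand exceeding supply. Some cells die, especially near the endocardium. The isoproterenol then clears, and the survivors spend eight weeks carrying extra load while scar forms and the surrounding matrix remodels. Doxycycline arrives during this second phase, so the final scan measures lasting injury and its repair, long after the acute stimulation has ended.

The main concern is whether the heart is still in a representative state when measured. Handling briefly raises sympathetic drive, after which isoflurane lowers vascular resistance and somewhat depresses contraction. Cooling would slow the heart further. However, the rats are warmed, the dose is moderate, and every group receives the same anaesthetic. To create the apparent benefit, anaesthesia would have to shift ejection fraction by about 13 points between two injured groups while leaving the uninjured groups identical. A few points is plausible, but 13 is unlikely, and recorded heart rates offer a simple check.

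A second possibility is that doxycycline, still present at scanning, merely changes contraction or loading. It is not an established inotrope or vasodilator at this low dose, and the uninjured rats show no shift, so this explanation is also weak.

The results would therefore support the conclusion that doxycycline lessens isoproterenol-induced systolic dysfunction at eight weeks. The deficit falls from 20 points to 7, a reduction of about two thirds, with no evident effect on healthy ejection fraction. With seven rats per group, the 13-point treatment-by-injury interaction has a standard error near 3.8 and a rough 95% interval of 5 to 21 points. The benefit appears partial, and these two scans cannot distinguish prevented deterioration from improved recovery or establish a mechanism such as metalloproteinase inhibition.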